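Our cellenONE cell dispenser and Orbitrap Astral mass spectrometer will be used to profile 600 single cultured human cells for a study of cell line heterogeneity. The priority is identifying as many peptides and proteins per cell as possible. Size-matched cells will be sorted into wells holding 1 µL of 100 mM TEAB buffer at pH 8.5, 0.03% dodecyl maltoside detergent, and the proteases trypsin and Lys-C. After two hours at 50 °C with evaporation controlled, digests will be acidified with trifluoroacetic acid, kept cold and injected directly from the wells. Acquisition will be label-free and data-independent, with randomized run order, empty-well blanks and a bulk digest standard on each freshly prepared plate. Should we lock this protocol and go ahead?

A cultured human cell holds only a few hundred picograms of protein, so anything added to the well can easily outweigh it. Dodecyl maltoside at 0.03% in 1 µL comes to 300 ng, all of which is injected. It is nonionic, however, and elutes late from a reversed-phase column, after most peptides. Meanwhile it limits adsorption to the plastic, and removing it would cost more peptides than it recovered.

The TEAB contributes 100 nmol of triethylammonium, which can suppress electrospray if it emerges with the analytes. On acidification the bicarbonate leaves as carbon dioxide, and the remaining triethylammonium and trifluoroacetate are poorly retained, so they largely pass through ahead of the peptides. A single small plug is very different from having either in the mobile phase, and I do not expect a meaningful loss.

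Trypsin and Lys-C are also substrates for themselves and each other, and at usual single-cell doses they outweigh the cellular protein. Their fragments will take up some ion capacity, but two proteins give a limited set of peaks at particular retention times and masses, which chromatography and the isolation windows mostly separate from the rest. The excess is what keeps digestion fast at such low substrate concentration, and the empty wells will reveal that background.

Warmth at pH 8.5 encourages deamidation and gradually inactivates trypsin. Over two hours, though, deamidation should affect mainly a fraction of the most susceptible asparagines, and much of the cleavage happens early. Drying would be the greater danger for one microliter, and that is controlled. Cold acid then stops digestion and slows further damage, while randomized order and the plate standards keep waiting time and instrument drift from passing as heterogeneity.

Is anything missing from the well, though? There is no reductant, so native disulfides stay linked, and free cysteines spend two warm hours in air at a pH that favors oxidation. Linked peptides escape an ordinary search. With cysteine at about 2% of residues, roughly a fifth of twelve-residue peptides contain one, which matters when coverage is the priority. Protein counts should suffer less, because most proteins offer other peptides.

A little DTT in the mix would keep those thiols reduced without another dispensing step. Alkylation normally prevents reoxidation, but these digests go straight into cold acid, which already suppresses it.

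I would hold off locking the protocol and run one plate comparing the present mix with 0.5, 1 and 2 mM fresh DTT, without alkylation. Search with cysteine unmodified and match-between-runs off, then adopt the lowest dose that recovers cysteine peptides and raises total identifications. I think a gain is likely, but results vary between laboratories, so let that plate decide the recipe for the 600 cells.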